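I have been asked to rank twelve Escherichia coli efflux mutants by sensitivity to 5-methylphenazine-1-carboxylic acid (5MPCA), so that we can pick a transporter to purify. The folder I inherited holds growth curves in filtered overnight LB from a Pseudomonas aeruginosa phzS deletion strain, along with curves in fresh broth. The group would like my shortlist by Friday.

What catches my eye is that nobody measured 5MPCA in this filtrate. PhzS consumes the compound, but deleting its gene can leave almost none in the supernatant. I could be ranking responses to other secretions. Experience differs between labs, so I will check a retained aliquot by positive-mode LC-MS at m/z 239.0815, within 10 ppm.

If it is missing, I need E. coli K-12 constitutively expressing phzA-G, phzM and phzS frameshifted at nucleotide 998 from a low- to medium-copy plasmid. I will copy that allele, since leaving the gene out is untested.

I will grow it overnight in LB, shaking at 30 °C, then spin and filter. Selection keeps the yield up, so it stays if all twelve mutants tolerate the antibiotic. Empty-vector, phzA-G-only and intact-pathway controls will get identical carryover.

Once the ion is confirmed, every filtrate gets 5 mM dithiothreitol just before use, because reduction boosts activity. I will also titrate dithiothreitol alone. My shortlist must wait for aerated twofold series, starting undiluted and read against equally diluted controls.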